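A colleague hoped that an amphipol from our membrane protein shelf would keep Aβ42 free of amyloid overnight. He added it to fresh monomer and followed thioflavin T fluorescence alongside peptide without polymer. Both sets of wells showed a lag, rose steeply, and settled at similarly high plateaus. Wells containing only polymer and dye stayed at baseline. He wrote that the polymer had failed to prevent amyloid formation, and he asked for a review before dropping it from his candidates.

The usual approach treats fluorescence as a measure of fibril formation, and its flaw is that the signal also depends on dye access. With non-ionic amphipol, Aβ42 monomer can produce plentiful fibrils and very little fluorescence, possibly because polymer covers the binding grooves. A claim of inhibition based on dim wells would therefore need electron microscopy.

His polymer wells, however, became as bright as the controls. The dye is plainly finding binding sites, and there is no missing signal to explain. Blocked access would lower the reading and could not create this rise. The flat blank also shows that polymer alone does not account for it.

His conclusion stands, and he can finish the routine analysis without preparing grids. He should subtract the matching blanks, confirm that the rise appears in each replicate, and record the buffer and polymer ratio. He need not claim identical fibril mass, since his decision depends only on whether amyloid formed. He can drop this condition and test the next candidate.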